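**Checking a biosensor when two substrates are fed together**

In *Corynebacterium glutamicum* ΔcatB grown in rich BHIS medium, quinate raises the response of a CatM-sfGFP muconate sensor to benzoate, a muconate precursor. As little as 0.1 mM quinate is enough. The enhancement occurs whether or not the cell also carries a chorismate sensor.

Pathway maps and single-compound controls miss this interaction. The strain has no known route from quinate to muconate, and you should expect only background muconate signal from quinate alone. Yet a benzoate-only calibration underpredicts the fluorescence of co-fed cells, by an amount you need to measure.

The enhancement requires qsuB, whose enzyme links the shikimate and β-ketoadipate pathways. Regulatory crosstalk and a metabolic benefit are possible explanations, but neither has been shown.

Whether this happens in minimal medium, with other substrate pairs or in other hosts is not established.

**Procedure**

1. Dilute an overnight BHIS culture 100-fold and grow it at 30°C to an OD600 of about 0.6. Add 20 μL of inducer to 180 μL of culture in deep-well plates, and shake at 1000 rpm and 30°C for about 16 hours.
2. Dilute about 30-fold in PBS and read per-cell fluorescence by flow cytometry, using 488/530 nm for sfGFP and 561/610 nm for any mCherry reporter.
3. Use this assay to titrate each compound at 0, 0.1, 1, 3 and 10 mM. Choose a precursor dose that neither impairs growth nor saturates the sensor. Benzoate above about 1 mM can lower both signal and cell density.
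4. Measure fluorescence (F) in replicate cultures given nothing, precursor A, co-substrate B, or both. For each sensor, calculate E = (F_AB − F_B)/(F_A − F_none). If B alone gives background and E is 1 within replicate scatter, use single-compound calibration at those doses. Otherwise, follow step 5. If you cannot check, calibrate with B present.
5. To remove the quinate enhancement, delete qsuB. At 3 mM of each compound, this abolishes the enhancement and leaves the benzoate-only muconate response similar. Recalibrate any chorismate sensor, because the deletion raises its response to quinate. If you must keep qsuB, or have an interaction in another system, first try calibrating with the co-substrate present.

Brighter co-fed cells do not necessarily make more muconate. Use fluorescence to shortlist strains or feeds, and choose among them by measuring muconate with HPLC or LC-MS.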